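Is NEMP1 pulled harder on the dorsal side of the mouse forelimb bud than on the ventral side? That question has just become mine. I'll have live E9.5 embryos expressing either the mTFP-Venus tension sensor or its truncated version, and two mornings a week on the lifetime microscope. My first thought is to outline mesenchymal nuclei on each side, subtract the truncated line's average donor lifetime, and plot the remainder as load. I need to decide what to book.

That subtraction would give me negative loads. Truncated controls usually read shorter, but in mouse limb bud the NEMP1 sensor reads shorter than its control. It still shortens further when contractility is inhibited, so the order is no reason to call it broken or compressed.

I need donor-only embryos as well, to define zero FRET. Most of all, I need both sensor and control embryos split between vehicle and 5 µM Y-27632 for 1 h in roller culture, since the response is what ties lifetime to force.

I'll image everything with identical settings. I'll fit each whole field first, then fix the instrument response and any very fast component, probably autofluorescence, for the nuclear fits. I'll compare means, because a working sensor can scatter just as much as its control. The control should also localise like the sensor and read alike dorsally and ventrally. That supports a regional difference without making the control a zero.

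I expect the sensor to start below the control and be the only one to drop with drug. On that result, I'll report dorsal minus ventral lifetime within the sensor, reading the longer side as relatively more tense.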